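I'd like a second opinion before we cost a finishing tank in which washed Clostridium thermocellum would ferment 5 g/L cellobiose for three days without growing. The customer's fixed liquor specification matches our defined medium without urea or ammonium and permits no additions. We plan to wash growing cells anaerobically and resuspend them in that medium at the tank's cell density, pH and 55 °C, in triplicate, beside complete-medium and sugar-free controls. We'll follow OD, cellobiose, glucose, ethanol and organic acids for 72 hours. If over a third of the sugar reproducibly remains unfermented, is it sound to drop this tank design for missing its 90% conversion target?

The decision depends on whether the bottles could fail for a reason the tank would not share. Washing comes first. It removes carried-over nitrogen and can injure this strict anaerobe through oxygen exposure or cooling. The tank also uses washed cells, however, and is unlikely to treat them more gently. The complete-medium control will expose gross damage, although survivors could regrow, so its early fermentation rate says more than its endpoint.

Once resuspended without urea or ammonium, the cells may slow their glycolysis, sporulate or lyse over three days at 55 °C. Any of these could stop conversion, but each would be a real property of the proposed process. A little nitrogen might help, yet the specification forbids it. Acid accumulation could also stall the cells, but the sugar load is modest and the buffer is the customer's own, with no base addition permitted.

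The sugar itself can disappear without being fermented. Some may emerge as glucose, and some may become longer cellodextrins or stored polysaccharide. Glucose is measured directly, while substantial diversion to the others would appear as a shortfall in ethanol and acids. These routes make cellobiose disappearance flatter the process, so they would not create a false failure. Ethanol escaping from warm bottles could lower the apparent yield, but it cannot raise residual sugar, and the sugar-free control accounts for products made from cell reserves.

Finally, leaving over a third means less than 67% conversion against a target of 90%. At 5 g/L, that gap exceeds 1 g/L, well beyond ordinary analytical error, and cell density, temperature and duration already match the design.

Yes, dropping this design on that result would be sound, with high confidence, provided the complete-medium control ferments promptly. The experiment can go ahead as planned.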